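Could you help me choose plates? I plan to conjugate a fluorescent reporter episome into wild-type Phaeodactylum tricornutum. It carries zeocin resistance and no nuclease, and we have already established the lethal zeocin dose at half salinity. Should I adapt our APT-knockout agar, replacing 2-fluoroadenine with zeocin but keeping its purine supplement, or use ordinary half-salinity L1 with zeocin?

Salt can weaken zeocin, but your dose was established at the right salinity.

You are recovering newly modified cells under selection, where an apparently needless ingredient can affect yield. For APT knockouts on 10 µM 2-fluoroadenine, 5 µg/ml adenine substantially improves recovery without defeating the drug. Although the mechanism is unknown, that advice concerns cells that have lost APT and face that particular selection.

Your experiment has neither feature. With no nuclease, your transformants keep APT, and adenine at that dose harms such cells. Take the second option: pour ordinary half-salinity L1 with your established zeocin dose, leave out the adenine, and pick colonies as usual.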